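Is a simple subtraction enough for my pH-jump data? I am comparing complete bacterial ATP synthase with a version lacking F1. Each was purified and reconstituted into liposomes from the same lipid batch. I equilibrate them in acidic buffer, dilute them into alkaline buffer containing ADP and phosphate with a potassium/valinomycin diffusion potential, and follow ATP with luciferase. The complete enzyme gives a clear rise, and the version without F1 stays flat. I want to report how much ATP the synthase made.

Most people would subtract the trace without F1 from the complete enzyme's trace, and here that is right.

That subtraction becomes doubtful in starved whole cells. There, an F1 deletion can also lose substrate-level ATP production, so it may stay flat for reasons beyond the missing synthase, while a metabolically sound FO deletion can still gain ATP after acid. People working with cells should run both deletions and check every starved strain with a parallel glucose pulse before choosing a background.

You have purified protein in liposomes. There is no glycolysis to be damaged, and glucose would test nothing, so you can proceed normally.

1. Calibrate the light signal with known ATP additions in the final reaction mixture, because luciferase is sensitive to pH and buffer composition.

2. Keep lipid amount, ADP, phosphate, temperature and mixing the same for both preparations. Record a baseline, since ADP stocks commonly contain a little ATP.

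3. Give each preparation a mock transfer that ends in the same final buffer, but imposes neither a pH difference nor a potassium gradient.

4. For each preparation, calculate R(t) = [ATP(t) − ATP(0)]jump − [ATP(t) − ATP(0)]mock. This removes drift and any ATP formation that does not depend on the imposed driving force.

5. Take R(complete) − R(without F1). The plateau gives the yield per jump, and the initial slope gives the synthesis rate.

6. Divide by the amount of enzyme, and repeat with independent reconstitutions to estimate the uncertainty. State whether you corrected for orientation, since only enzyme with F1 facing outward can reach the added ADP.

You can report the difference as ATP made by the synthase under your imposed gradient. Give both pH values and the potassium concentrations so that others can reproduce the driving force. Whether the source organism uses oxidative phosphorylation during growth is a separate question that this assay does not answer.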